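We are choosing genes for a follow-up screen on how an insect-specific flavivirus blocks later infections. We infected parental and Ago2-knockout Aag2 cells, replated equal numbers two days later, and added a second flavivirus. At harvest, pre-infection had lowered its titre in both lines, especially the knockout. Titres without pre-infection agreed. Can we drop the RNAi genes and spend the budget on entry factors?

Keep them for now. Yield equals productive cells times output per cell, so the measured log reduction combines losses from cell damage with true exclusion. Without Ago2, a benign virus can become destructive, so that total can grow even if exclusion vanishes. Equal plating misses later damage, and challenge-only wells never meet the first virus. Follow each line with that virus alone through harvest, using microscopy and MTT, and calculate viability as 100 × infected signal / mock signal. Until both lines prove comparably healthy, Ago2 cannot be called dispensable.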